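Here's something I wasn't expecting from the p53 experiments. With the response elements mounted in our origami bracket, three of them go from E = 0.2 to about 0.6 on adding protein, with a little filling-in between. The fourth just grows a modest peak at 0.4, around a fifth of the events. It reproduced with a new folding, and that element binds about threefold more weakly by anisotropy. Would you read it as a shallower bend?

Not yet. Protein and origami together can give intermediate-FRET background, for unknown reasons. Your peak could be the same filling-in you see with the other three, standing alone because this element barely bends.

First measure all four as free duplexes, with and without p53. If the middle density vanishes there but is similar across elements on origami, even without tension, fit it as a fixed-area Gaussian and exclude it from the bent fraction.

Otherwise, suspect fast flickering, since equal time at 0.2 and 0.6 averages to 0.4. Run burst variance analysis and plot donor lifetime against E. A stable, shallower bend sits on the static FRET line, whereas exchange shifts it towards longer lifetimes, even when too fast for variance analysis.

Then titrate p53 up to tenfold higher. If 0.4 gives way to 0.6, you had partial occupancy, perhaps a single dimer. If it grows in place on the duplex too and looks static, I'd believe a different geometry, provided the dyes' brightness and anisotropy are normal. Check the element's helical phasing too, since a redirected bend can look shallower.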